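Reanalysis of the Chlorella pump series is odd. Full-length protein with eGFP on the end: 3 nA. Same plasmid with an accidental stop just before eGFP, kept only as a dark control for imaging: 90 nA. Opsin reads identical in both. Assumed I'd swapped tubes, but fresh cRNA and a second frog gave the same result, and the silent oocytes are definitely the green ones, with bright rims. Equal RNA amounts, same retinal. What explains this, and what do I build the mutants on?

The eGFP fusion is most likely crippling the pump, so build the mutants on the untagged version. Fresh cRNA and a second frog make a mix-up very unlikely, and the accidental stop has effectively given you the control that shows it.

There are three explanations worth considering, likeliest first:

1. The fusion reaches the surface but pumps poorly, perhaps because eGFP constrains the C-terminus or obstructs the cytoplasmic side. A bright rim doesn't show that the pump works.
2. The fusion is stuck just beneath the surface, since cortical ER can also give a bright rim.
3. The fusion plasmid has a second change outside the opsin read. Whole-plasmid sequencing of both will settle that cheaply, and recloning fixes it.

Surface biotinylation followed by an anti-GFP blot, with an intracellular protein as a control, separates the first two. A strong surface band points to impaired pumping. You needn't wait for that to start the mutants.

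Keep the exact coding sequence that gives 90 nA, including any linker residues before the stop, and run it as the reference in every batch. Retest any mutants previously scored as inactive in the eGFP background.

If you need to normalise for expression, even a small C-terminal tag such as HA can suppress the current. Try the Kir2.1 Golgi trafficking signal between opsin and eGFP, with the ER export signal after eGFP. This may help through spacing, trafficking or both, and a flexible linker of 15 to 20 residues is another option. Rescue isn't guaranteed, so compare any tagged version with the untagged pump in the same oocyte batch.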